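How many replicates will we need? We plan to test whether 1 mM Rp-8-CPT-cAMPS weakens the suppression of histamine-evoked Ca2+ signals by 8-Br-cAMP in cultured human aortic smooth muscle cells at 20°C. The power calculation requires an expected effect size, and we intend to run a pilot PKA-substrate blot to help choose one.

Power depends on the change in the endpoint being tested. In these cells, the antagonist eliminates 8-Br-cAMP-evoked phosphorylation, so the blot suggests a huge effect. Function, however, behaves as though the dose were divided by about three. On the plateau, dividing the dose changes almost nothing, so the expected difference in maximal suppression is zero.

The effect lies in the midpoint: ΔpIC50 (control minus inhibited) ≈ log10(3) ≈ 0.5. Collect pilot Ca2+ curves across the whole concentration range, estimate the variability of that difference, and power the experiment to detect half a log unit.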